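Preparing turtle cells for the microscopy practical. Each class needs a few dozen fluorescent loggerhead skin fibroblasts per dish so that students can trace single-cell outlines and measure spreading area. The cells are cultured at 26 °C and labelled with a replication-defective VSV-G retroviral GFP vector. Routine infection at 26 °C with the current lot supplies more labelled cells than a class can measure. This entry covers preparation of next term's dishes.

Loggerhead fibroblasts transduce much less efficiently at 26 °C than at 37 °C, and when that leaves a project short of cells, we warm them for 12–20 hours during infection. Here the cool routine already exceeds the requirement. Warming would risk heat stress to gain cells that nobody will use, so follow the normal method.

1. Plate the fibroblasts thinly. This keeps them dividing, as the vector requires, and makes their edges easier to trace.
2. Apply the customary dose of the current lot at biosafety level 2, because that combination is known to meet the class's needs. Keep one dish free of vector to show autofluorescence.
3. Leave the dishes at 26 °C overnight. No heat-recovery controls are needed, since the temperature never changes.
4. Wash and refeed the next day to clear leftover vector, then culture for a week so that the signal develops.
5. Confirm that each dish has a few dozen well-separated green cells, so that students can measure them individually. Fix the dishes and issue them to the class.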